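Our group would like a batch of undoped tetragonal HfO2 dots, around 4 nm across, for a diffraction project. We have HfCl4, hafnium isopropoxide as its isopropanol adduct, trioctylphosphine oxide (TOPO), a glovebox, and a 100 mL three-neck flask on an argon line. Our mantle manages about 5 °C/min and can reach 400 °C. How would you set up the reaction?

Start by asking what will be in the flask while that mantle is climbing. Ingredients that are warmed together get a chance to react at every temperature they pass, and a structure established early can persist to the end.

If you load everything first, your crystals will probably nucleate between 200 and 340 °C, where they tend to grow lengthwise. Ramping this mixture to 340 °C yields monoclinic rods, so you would lose the batch despite choosing a suitable final temperature.

To get the tetragonal phase, let the precursors meet the TOPO only once it is at 340–390 °C. In the glovebox, blend 0.64 g of HfCl4 with 0.95 g of the adduct and seal them in a glass transfer vessel. Heat 10 g of degassed TOPO to 340 °C, or to 390 °C for slightly smaller dots of the same phase. Behind a shield, with the flask vented into the hood, tip in all the powder against flowing argon while stirring vigorously. Try a two-hour hold, cool to about 80 °C, wash with acetone, and confirm the phase by diffraction.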